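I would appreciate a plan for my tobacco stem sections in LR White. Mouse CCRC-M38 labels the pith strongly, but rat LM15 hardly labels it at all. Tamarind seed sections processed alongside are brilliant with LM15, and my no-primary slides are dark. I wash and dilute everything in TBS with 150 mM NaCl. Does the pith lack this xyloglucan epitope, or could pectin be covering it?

Remove pectin from some sections and repeat the LM15 labeling beside untreated neighbors, because that directly tests whether the epitope is covered.

Weak rat labeling beside strong CCRC labeling can be a buffer artifact when LM or JIM antibodies are handled in 500 mM NaCl. Your TBS contains 150 mM, so there is no reason to change it. The bright tamarind also shows that LM15 and the anti-rat secondary work under your conditions. Proceed as follows.

1. Cut adjacent sections from several stems and mount them on adhesive slides, since pretreatment can loosen them.
2. Assign sections to no treatment, pectate lyase treatment, or a mock treatment that omits only the enzyme.
3. Treat the enzyme and mock sets with 0.1 M sodium carbonate for about two hours to remove methyl esters, then rinse. Apply pectate lyase or its buffer alone under the supplier's recommended conditions, and wash well.
4. Block, apply LM15, wash and add the secondary in your normal TBS. Include tamarind again, along with a no-primary control for each treatment.
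5. Label spare mock and digested sections with CCRC-M38 to confirm that the enzyme removed homogalacturonan.
6. Image matching pith regions at one unsaturated exposure per antibody, subtract background, and compare treatments within each stem.

If LM15 brightens after digestion compared with the mock, pectin was masking the epitope. If CCRC-M38 remains strong, digestion was incomplete, which can happen in resin, and it needs improving before you interpret LM15.

If the pectin signal falls and LM15 stays faint, report that the pith has little accessible LM15 epitope under these conditions. That would not establish that xyloglucan is absent, because differently substituted xyloglucan may escape this antibody. A second xyloglucan antibody with another specificity would help you examine that possibility.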